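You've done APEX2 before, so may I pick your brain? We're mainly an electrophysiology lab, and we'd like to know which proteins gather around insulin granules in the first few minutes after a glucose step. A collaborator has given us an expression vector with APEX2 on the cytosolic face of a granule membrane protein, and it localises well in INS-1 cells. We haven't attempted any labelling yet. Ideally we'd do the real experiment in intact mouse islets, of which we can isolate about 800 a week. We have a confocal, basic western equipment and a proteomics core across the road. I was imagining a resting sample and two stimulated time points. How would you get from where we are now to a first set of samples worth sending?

I'd establish labelling in INS-1 cells and send those as your first samples, while developing islets alongside. Islets add problems of delivery and yield, since 800 provide only a few hundred micrograms of protein and a typical enrichment uses a milligram or more.

Start with 500 µM biotin-phenol for 30 minutes, then 1 mM fresh hydrogen peroxide for one minute. Immediately wash three times in cold buffer containing 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA with quenchers. A streptavidin blot should show many bands, with mainly the endogenous ones near 75 and 130 kDa when peroxide is omitted. Block with BSA, since milk contains biotin. Check by confocal too, expecting some spread because labelled proteins diffuse.

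Next, confirm that expressing cells, ideally a modestly expressing stable line, still secrete insulin with biotin-phenol present. Rest them in 2.8 mM glucose for an hour, loading the probe during the last half, then step to 16.7 mM. Two and ten minutes are sensible time points, counted to the quench. Give resting cells a matching buffer change.

Use three or four independent replicates, with cytosolic APEX2 at each time point, because glucose alters redox state and may change labelling itself. Include a control without peroxide. Begin with about 1 mg of lysate and 50 to 100 µL of magnetic streptavidin beads, agree on washes and digestion with the core, and send a small pilot first. Enrichment of Rab27a and granuphilin over the cytosolic control would justify the full set.

For islets, you'll probably need adenovirus, which mostly reaches the outer cells. Dispersing, transducing and reaggregating gives more even expression at the cost of native architecture. I'd initially use your supply to validate hits by imaging, then bank labelled, frozen batches for a comparison of rest with your best time point.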